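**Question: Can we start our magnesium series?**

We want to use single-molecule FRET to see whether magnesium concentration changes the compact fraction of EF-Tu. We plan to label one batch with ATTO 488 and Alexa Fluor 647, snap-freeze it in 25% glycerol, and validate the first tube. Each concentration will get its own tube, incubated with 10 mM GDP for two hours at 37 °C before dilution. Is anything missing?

**Best answer**

Most people would ask about incomplete nucleotide exchange, but your two-hour incubation is the standard provision for that.

I would question letting one successful test vouch for a whole frozen stock. Freezing can change a preparation in ways that a limited check misses. Stored spores of a nematode parasite, for instance, can infect the control host normally yet fail in a marginal one, probably because storage weakens them.

Your first tube offers similarly narrow reassurance, though for a different reason: the problem with labeled EF-Tu comes and goes between aliquots. With one tube per concentration, it could draw you a magnesium effect that doesn't exist.

Specifically, freezing and thawing this protein can create a population at FRET efficiency 0.9–1, even with your glycerol and rapid freezing. The cause is unknown, and the signal is easily counted as compact protein.

Run the series on freshly labeled, never-frozen material, kept on ice in the dark. Record several GDP histograms in your standard buffer as a reference. If you need a frozen backup, test that very tube in the same buffer first, and relabel if the fraction above 0.9 has grown beyond the variation among fresh replicates. Don't just trim the histogram, because real compact molecules contribute there too.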